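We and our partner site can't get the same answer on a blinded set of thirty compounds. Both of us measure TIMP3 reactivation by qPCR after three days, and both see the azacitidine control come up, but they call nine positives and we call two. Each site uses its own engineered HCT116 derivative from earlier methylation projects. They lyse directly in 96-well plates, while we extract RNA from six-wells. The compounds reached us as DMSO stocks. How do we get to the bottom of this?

My first suspect is the cell lines. HCT116 derivatives from methylation projects often carry DNMT1 or DNMT3B disruptions. A hypomorph with truncated DNMT1 is more sensitive to weak demethylators, and EZH2, EED or class I HDAC inhibitors that do little in wild-type cells can induce its genes without demethylating them, possibly because the remaining protein recruits repressors poorly. Whether TIMP3 behaves this way needs checking. Azacitidine is strong enough to work in both lines, so it doesn't show that your assays are equally sensitive. Plate format and readout come next, followed by the stocks.

I'd work through it in this order, keeping the compounds blinded:

1. Exchange genotypes, protocols and raw Ct values, and apply one hit threshold. Check whether your two hits are among their nine and whether the rest just miss your cutoff. Near-undetectable baseline TIMP3 makes fold changes unstable, so agree how to handle undetected wells.

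2. Swap cells and run both lines at both sites, each using its usual method. Test the disputed compounds, any shared hits and two negatives in triplicate from one stock set, with an azacitidine series from about 0.1 to 10 µM. Add 1 µM tazemetostat and 300 nM mocetinostat separately to test sensitivity to EZH2 and HDAC inhibition. This is the most informative experiment, because it shows whether the hits follow the cells or the site.

3. If they follow the cells, compare DNMT1 and DNMT3B status and baseline TIMP3 methylation, and check STR identity and mycoplasma. Equally dense methylation doesn't mean equally firm silencing. Use a C-terminal DNMT1 antibody to catch the truncated protein. STR profiling alone won't reliably distinguish these derivatives.

4. If they follow the site, process replicate wells by both direct lysis and extraction. Include no-RT controls, since genomic DNA in lysates can mimic expression, and add DNase or use intron-spanning primers if needed. Check that toxicity isn't lowering the reference gene, then match cells per square centimetre, medium depth and redosing.

5. If the disagreement disappears with common stocks, check your originals for precipitation or degradation and replace them with single-use aliquots.

Should the lines prove responsible, both datasets may be right. Adopt one shared cell bank, and confirm hits by TIMP3 bisulfite analysis and in parental HCT116 before calling them demethylators. Induction with unchanged methylation suggests that a compound acts on chromatin instead.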